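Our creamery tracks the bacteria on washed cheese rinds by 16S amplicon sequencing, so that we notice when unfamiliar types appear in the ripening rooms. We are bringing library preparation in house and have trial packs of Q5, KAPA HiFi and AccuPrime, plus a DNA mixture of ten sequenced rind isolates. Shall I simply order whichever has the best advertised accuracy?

Advertised accuracy will not tell you which enzyme makes the fewest chimeras, the hybrids of related templates that can pass for unfamiliar bacteria. Denoising corrects most miscopied bases, but chimera filters leave many hybrids behind.

Sequence your isolate mixture with each enzyme at your planned cycle number and a lower one. Compute all two-parent hybrids of the known sequences, and flag reads matching a hybrid at least three bases better than any original. Compare 100 × flagged reads / total reads, and favour the lowest value that comes with acceptable yield and denoised errors.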